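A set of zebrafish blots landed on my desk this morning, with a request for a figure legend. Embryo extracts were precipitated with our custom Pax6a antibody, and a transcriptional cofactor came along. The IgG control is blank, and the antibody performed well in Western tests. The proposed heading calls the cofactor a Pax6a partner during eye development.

Zebrafish also make Pax6b, and Western performance doesn't tell me whether our antibody captures that protein when folded. Blank IgG doesn't either.

I need selective Pax6b detection across input, IgG and IP, even if the input shows nothing, since precipitation concentrates it. Above all, I need the same pulldown from pax6a-null embryos. Should Pax6b and cofactor persist above IgG, I'll write "paralog unresolved." Should both be lost from the precipitate while remaining in the extract, I can write that cofactor recovery depends on Pax6a. The heading has to wait.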